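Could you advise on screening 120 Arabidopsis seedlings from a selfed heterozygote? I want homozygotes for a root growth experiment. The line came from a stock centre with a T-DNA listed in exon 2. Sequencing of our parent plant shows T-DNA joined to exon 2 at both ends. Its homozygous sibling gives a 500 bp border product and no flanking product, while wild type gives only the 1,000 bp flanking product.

Run the usual three-primer PCR, using both flanking primers and the border primer. Score 1,000 bp alone as wild type, 500 bp alone as homozygous mutant, and both as heterozygous.

This approach becomes misleading when a stock does not match its annotation and homozygotes retain the normal band. That can happen at the listed exon 2 insertion of Drosophila e^1, where the e^11 deletion of about 500 bp offers a dependable substitute. Laboratories do not all see the same thing, so the deciding check is on one's own material. Your sequence places the insertion in your plants, and your homozygote loses the flanking band, so you can proceed.

Extract DNA from a small piece of each seedling. Include the heterozygous parent, its homozygous sibling, wild type and a water blank in every run. Make sure the parent shows both bands, and split the primer pairs into separate reactions if the smaller product dominates. Repeat blank sample lanes. Expect roughly 30 homozygotes if transmission and survival are normal, and keep wild-type siblings as your controls.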